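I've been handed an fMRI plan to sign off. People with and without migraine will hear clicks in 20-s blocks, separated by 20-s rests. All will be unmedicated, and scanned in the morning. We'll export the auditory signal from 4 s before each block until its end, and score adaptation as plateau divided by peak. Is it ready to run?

Drug effects are the obvious objection, but nobody will be on medication.

What bothers me is trusting a ratio to reflect just one thing. Identical processing still favours whichever group has more of another trait that lifts the number. Coarse electrode grids exaggerate the speed of complex brain waves more than simple ones, probably by averaging away their detail.

Here the extra trait would be a weak undershoot after each click. If the migraine group has that, its plateau will sit higher, and I could mistake this for deficient adaptation.

So it isn't ready. Summed undershoots can separate plateaus even when peaks and adaptation match, and our export stops before they become visible. I'll extend it through the rest, and measure the offset at 26–30 s alongside the 4–6 s peak and 12–20 s plateau. Before interpreting any gap, I'll retest it in subgroups with matching offsets.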